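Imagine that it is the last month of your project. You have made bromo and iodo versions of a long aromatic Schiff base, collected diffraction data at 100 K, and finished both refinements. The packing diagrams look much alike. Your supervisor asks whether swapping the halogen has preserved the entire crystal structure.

You might run XPac, see "3-D construct", and say yes. But that only tells you that something shared repeats in three directions. Think of a three-dimensional chessboard. The black cubes repeat perfectly, whatever you put in the white ones. So after matching the core atoms, look at what the construct contains. Is every molecule there? A low dissimilarity index won't tell you, since it may be scoring just the black cubes.

Next, open Crystal Packing Similarity in Mercury, which shows up unmatched neighbours. Allow molecular differences, and begin with 20 percent on distances and 20 degrees on angles. Now change the cluster size, because this matters most. Your molecules are so long that the default fifteen may all sit in one double layer. The next double layer could be shifted and you'd never see it. Ask for twenty, or thirty if your computer can manage. Those numbers are only a guide, so rotate the picture and check that you've reached that next layer.

Say yes when the construct leaves nobody out and that bigger cluster matches completely.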